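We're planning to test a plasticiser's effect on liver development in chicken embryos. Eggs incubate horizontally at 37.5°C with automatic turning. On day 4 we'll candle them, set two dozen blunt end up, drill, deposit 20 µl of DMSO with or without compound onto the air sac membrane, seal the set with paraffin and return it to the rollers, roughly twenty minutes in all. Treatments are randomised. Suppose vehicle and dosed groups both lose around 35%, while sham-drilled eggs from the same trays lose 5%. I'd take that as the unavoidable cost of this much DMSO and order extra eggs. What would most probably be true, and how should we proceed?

The sham eggs make drilling, cooling and handling unlikely explanations, assuming they spend the same twenty minutes upright. Equal losses with and without compound point away from the plasticiser. So the liquid is implicated, but that does not yet show that this quantity of DMSO must be lethal. Twenty microlitres in an egg of roughly 50 to 60 grams is about 0.04% once dispersed, which seems too little to explain such losses. The concentration before it disperses matters more.

Where is the embryo at that moment? On day 4 the yolk can still rotate, and the embryo rides on its uppermost surface. Standing the egg blunt end up tends to bring the embryo and its vessels directly beneath the air sac. You then put neat DMSO on a thin, permeable membrane just above them and leave it there while you finish the set. The sham eggs undergo the same movement but receive no solvent, so they cannot distinguish this local injury from general toxicity.

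I think the excess deaths most probably come from concentrated DMSO reaching the embryo because of egg orientation, and are largely avoidable. That is an inference, though deaths clustered soon after dosing would fit it. Ordering extra eggs would leave you studying livers from selected, possibly injured survivors.

I would keep the eggs horizontal during dosing, so the embryo stays at the top, away from the air sac at the end. Deliver through the blunt end, seal each egg promptly and keep it on its side. Before the main study, compare this with your upright procedure using vehicle alone and shams, candling over the next two days. If horizontal losses approach the sham rate, as I expect, adopt that method with the same volume.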